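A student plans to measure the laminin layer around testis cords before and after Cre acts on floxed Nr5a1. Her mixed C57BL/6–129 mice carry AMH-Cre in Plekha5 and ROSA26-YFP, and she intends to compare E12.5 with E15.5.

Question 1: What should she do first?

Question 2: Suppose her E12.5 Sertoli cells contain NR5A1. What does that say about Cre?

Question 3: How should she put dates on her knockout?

Answer 1: She should immunostain E12.5 and E14.5 testes carrying Cre, reporter and wild-type Nr5a1 for YFP, comparing labeled Sertoli fractions. Results vary between labs, so her colony needs checking.

Answer 2: It cannot exclude Cre activity. In such mice, YFP marks essentially all Sertoli cells by E12.5, earlier than expected, although NR5A1 remains then and is gone at E13.5.

Answer 3: She should time protein loss by NR5A1 and YFP co-staining. If E12.5 is labeled and onset matters, she can try earlier stages, looking for a negative one. Meanwhile, she should treat Cre as active by E12.5.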